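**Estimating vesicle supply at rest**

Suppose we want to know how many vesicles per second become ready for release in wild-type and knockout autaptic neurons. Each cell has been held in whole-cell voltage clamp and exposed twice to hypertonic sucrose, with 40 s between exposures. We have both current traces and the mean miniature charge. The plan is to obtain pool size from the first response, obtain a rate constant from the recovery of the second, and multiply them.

The calculation assumes that both responses were recorded equally well. Sucrose, however, can raise access resistance, perhaps twofold within 40 s. Large currents then lose more driving force, so the second response shrinks and supply is underestimated. The size of the rise is not well established and must be measured in each preparation.

1. Deliver a 5 mV hyperpolarizing step about 100 ms before each exposure. Divide the step by the peak capacitive current to obtain access resistance. This matters most, because checks at the beginning and end of a recording can miss a reversible rise.

2. Use series resistance compensation where stable, and fix exclusion limits beforehand. Report both resistances and their ratio for each genotype.

3. Calculate each voltage error, I × R, where I is the current and R is the uncompensated resistance. If it is appreciable beside the nominal driving force V, replace every point with I/(1 − I × R/V), using magnitudes. Then subtract the steady state and integrate. This is only a sensitivity analysis, since it assumes a linear conductance and ignores dendritic clamp errors and resistance changes during the exposure.

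4. Plot recovery against the first peak multiplied by the resistance rise. If recovery falls as this product grows, test whether partial block with a slowly dissociating receptor antagonist raises the ratio.

5. Compare genotypes under identical conditions, and confirm similar resistance changes. Even equal changes penalize larger currents more, so a knockout with small responses can falsely appear to recover faster.

Report the uncorrected ratio as relative recovery of sucrose-evoked charge at 40 s. Converting it to vesicles per second requires an absolute refilling fraction, which also demands complete depletion and no lingering desensitization or chloride shift. If those conditions hold, calculate supply from both raw and corrected traces. Where the answers differ materially, record with smaller voltage errors before quoting a rate.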